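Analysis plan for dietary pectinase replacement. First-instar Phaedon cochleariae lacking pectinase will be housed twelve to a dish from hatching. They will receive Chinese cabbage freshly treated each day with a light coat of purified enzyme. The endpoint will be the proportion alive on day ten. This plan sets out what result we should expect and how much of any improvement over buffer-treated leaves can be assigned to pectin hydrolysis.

We expect survival to be highest with active enzyme, lowest with buffer, and intermediate with inactive protein. Both boiled pectinase and bovine serum albumin (BSA) partly rescue these larvae. Hydrolysis should therefore account for only part of the improvement over buffer.

1. Dishes will be randomized to four concurrent treatments: buffer, active pectinase, boiled pectinase and BSA. Protein masses will be equal, all solutions will share a wetting agent, and an activity assay will confirm inactivation of the boiled stock.

2. Beforehand, several dishes each will receive buffer or BSA at the chosen enzyme mass. We will record survival and consumption per living larva. Higher survival on BSA will lead us to plan for smaller contrasts. The protein may act as food or may encourage feeding, and a gain without greater consumption would favor the former.

3. Should that pilot prove impossible, we will assume that the protein controls lie halfway between the other treatments. We will also calculate requirements with them one quarter and three quarters of the way up.

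4. Sample size will follow from the smallest contrast of biological interest, d. Using the full enzyme-to-buffer gap would leave us about fourfold short if the relevant gap were half as large. For mean survival p, we will take 16p(1 − p)/d² larvae per treatment, giving about 80% power at the 5% level. We will multiply this by 1 + 11r, where r is the correlation among larvae sharing a dish.

5. Survival will be analyzed with a binomial model allowing for dish effects. Differences will be given in percentage points with 95% intervals.

6. BSA minus buffer will be reported as the general protein benefit, and active minus buffer as the total supplement benefit. Active minus boiled will be the primary result and the only contrast assigned to hydrolysis.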